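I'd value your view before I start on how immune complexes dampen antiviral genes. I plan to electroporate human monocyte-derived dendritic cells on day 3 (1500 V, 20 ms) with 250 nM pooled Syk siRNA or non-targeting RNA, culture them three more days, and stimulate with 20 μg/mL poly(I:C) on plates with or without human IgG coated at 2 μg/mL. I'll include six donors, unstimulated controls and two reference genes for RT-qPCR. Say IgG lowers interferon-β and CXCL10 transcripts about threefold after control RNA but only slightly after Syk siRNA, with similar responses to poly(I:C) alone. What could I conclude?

The informative comparison is the size of the IgG effect within each siRNA treatment. Here it shrinks from about threefold to slight, while the response to poly(I:C) alone is preserved.

Incomplete knockdown is a natural concern, since residual Syk can sustain signalling. However, that would preserve suppression and make Syk appear dispensable. It cannot explain why suppression was largely lost. Leftover protein matters only for interpreting the small remaining effect, which could reflect either residual Syk or a minor independent pathway.

Electroporation or the introduced RNA could also disturb the cells or prime their antiviral responses. To create this pattern, the disturbance would have to differ between the two RNA treatments and selectively remove sensitivity to IgG. Both groups receive the same pulse and three days of recovery, and their similar poly(I:C) responses argue against substantial toxicity or priming. A narrower possibility is that an off-target effect, or Syk loss during differentiation, lowers Fcγ receptor expression. That would require a substantial receptor loss and is less likely than interruption of the established Fc receptor pathway through Syk. Surface FcγRIIa staining would check it, and an independent siRNA or brief Syk inhibitor treatment would strengthen the attribution.

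The result would support the conclusion that Syk is required for most of the suppression of poly(I:C)-induced interferon-β and CXCL10 transcripts by immobilised IgG in these cells. This assumes that Syk protein is confirmed to be reduced on day 6 and that the IgG-to-no-IgG ratio differs between siRNA treatments when compared directly within donors. It would not identify the receptor or establish a change in secreted protein, and the CXCL10 effect could simply follow from reduced interferon-β.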